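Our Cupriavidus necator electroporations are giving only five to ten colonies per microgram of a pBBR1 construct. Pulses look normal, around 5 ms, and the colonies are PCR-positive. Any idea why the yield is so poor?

The likeliest cause is restriction of the incoming DNA, especially if you are using H16, which is known to electroporate poorly with ordinary E. coli plasmid preps. Normal pulses and PCR-positive colonies suggest that salt and selection are not the main problems. The strongest fix is a restriction-deficient host, such as an H16 derivative lacking the type I restriction gene H16_A0006.

The quickest test is to miniprep the plasmid from one of your transformants and electroporate it alongside an equal amount of the E. coli prep, using the same batch of cells. Check both on a gel, since Cupriavidus preps can be dilute. A large jump with the Cupriavidus DNA points to restriction, because that DNA already carries the host's protective methylation. Include the empty vector from E. coli too. If it does much better than your construct, the insert is adding size, restriction sites or a toxic product, and a smaller construct or a weaker or inducible promoter should help.

If all three do badly, work on the cells. Harvest at an OD600 of about 0.4 to 0.8, wash three times in ice-cold 10% glycerol, concentrate about 100-fold and use them fresh. Start with 100 to 500 ng of DNA in 50 µL of cells at 2.3 to 2.5 kV, 25 µF and 200 Ω in a 2 mm cuvette. Add SOC immediately, recover for two to three hours at 30 °C, then spin down and plate everything. Allow three days for colonies.

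If yields stay low or you must keep the wild-type host, conjugate from E. coli S17-1, provided your construct retains its mob region. Mate overnight on LB at 30 °C, then select with your plasmid's antibiotic plus 10 to 20 µg/mL gentamicin, which H16 tolerates, to remove the donor.

Unless you need a library or many constructs, your existing colonies may be enough. Restreak two or three, sequence the plasmid and freeze stocks.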